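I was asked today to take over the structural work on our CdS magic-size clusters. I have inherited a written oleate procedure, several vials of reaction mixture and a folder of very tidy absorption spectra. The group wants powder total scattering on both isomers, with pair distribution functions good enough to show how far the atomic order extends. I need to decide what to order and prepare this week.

The X-rays will report on whatever survives the workup, and my folder only describes what goes into it. Oleate clusters can partly become ordinary dots while being purified, which would exaggerate the very ordering I am supposed to measure.

So I'll order phenylacetic acid and build the cadmium precursor from that. I'll retune our procedure, stop heating short of dot nucleation and incubate to a steady absorbance. On an aliquot, I'll find the fewest washes that clear free ligand, trying an aprotic antisolvent since alcohols can favor the 311 nm form. Other groups have had mixed outcomes, so I need my own spectra before and after each wash and after drying. A shift, broadening beyond about 10 nm or new long-wavelength absorption means reworking it.

I also need a temperature plan from vacuum line to beam. Powders can go from 322 to 311 nm at 15 °C and back at 50 °C. I'll time that, store the isomers accordingly and measure promptly. Finally, I'll recheck absorption and suspect dots if sharp correlations outlast 10–20 Å.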